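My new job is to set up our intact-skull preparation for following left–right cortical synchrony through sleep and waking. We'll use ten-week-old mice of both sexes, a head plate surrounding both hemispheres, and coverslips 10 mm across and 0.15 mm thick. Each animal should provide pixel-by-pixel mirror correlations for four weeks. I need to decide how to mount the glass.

Thick, aged bone is the first thing people warn about, but these mice are young adults. I'm thinking more about having a single attempt at a wide, permanent, transparent joint. If the material decides when that attempt ends, I'm stuck with whatever I haven't yet fixed, along with anything that appears as it dries.

Cyanoacrylate and methacrylate both put me in that position. A blind patch over left motor cortex would make the clear region on the right useless for mirror correlations too. I could miss a local change during sleep, or mistake poor signal for weak synchrony.

I'll therefore use NOA61, which gives me until I switch on the UV to remove defects. I won't pretreat the skull, since EDTA offers no measurable improvement in vessel visibility and urea with detergent usually loses its clarity within weeks.

After gluing the plate, I'll wait ten minutes so that the adhesives can't mix. Then I'll place a small drop centrally, lower the glass, fill the gaps, and inspect under magnification until no bubbles remain. With the eyes shielded, I'll cure for two to five minutes at 310–330 nm, timing a spare drop first to avoid needless heating.

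Not every lab finds the same advantage, so I'll check speckle maps on surgery day and weekly, and exclude any obscured pixels together with their mirror partners.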